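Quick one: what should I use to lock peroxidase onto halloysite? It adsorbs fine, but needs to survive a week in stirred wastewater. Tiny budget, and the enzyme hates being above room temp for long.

Use aminopropyltriethoxysilane (APTES) followed by glutaraldehyde. Both are cheap, and all the heating happens before the enzyme goes in. The silane matters because bare halloysite has no amines for glutaraldehyde to grip.

Disperse 1 g of clay in 25 mL of 95% ethanol, add 0.5 to 1 mL of APTES, and stir for four hours or overnight. Wash three times with ethanol and cure at 100 to 110 °C for an hour or two. A pinch should turn purple when warmed with ninhydrin. Next, stir the clay in 1 to 2% glutaraldehyde in 50 mM phosphate, pH 7, for an hour at room temperature, and wash thoroughly. Handle both reagents in a fume hood.

Add 5 to 20 mg of peroxidase per gram in the same buffer and mix gently overnight at 4 °C. Wash with 1 M NaCl to remove loosely held enzyme, then with buffer, and store it wet in the fridge. Avoid Tris during coupling, since it consumes the aldehydes, and azide throughout, since it inhibits peroxidase.

If you can't get APTES, coat the clay with 0.5% chitosan in 1% acetic acid, rinse at neutral pH, and activate it the same way. This is cheaper still, though the coating may wear faster. If coupling is poor, which can happen with horseradish peroxidase because it has few accessible lysines, oxidise its sugars with about 10 mM periodate for 20 minutes in the dark. Desalt, couple to the aminated clay without glutaraldehyde, and stabilise with a little sodium borohydride in the cold.

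Before the full week, stir a sample overnight in your actual wastewater and assay both the solids and the filtered liquid. Activity in the liquid suggests leaching, while loss from both suggests inactivation. Feed peroxide in small doses, around 0.1 to 0.5 mM, because excess can kill the enzyme however well it is attached. Use an overhead stirrer or shaker, as stir bars grind the clay.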